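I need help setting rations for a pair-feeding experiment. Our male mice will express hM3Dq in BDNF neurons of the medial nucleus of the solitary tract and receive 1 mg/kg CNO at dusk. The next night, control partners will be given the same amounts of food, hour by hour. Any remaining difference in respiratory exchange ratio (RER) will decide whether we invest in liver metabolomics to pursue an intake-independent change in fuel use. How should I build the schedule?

The usual approach is to copy intake at the routine dose, but that matches food without necessarily matching metabolic state. At 1 mg/kg, activation of these neurons also lowers body temperature and energy expenditure. A leftover RER difference might reflect that suppression and send your metabolomics in the wrong direction.

Settle the dose before calculating any rations. Run saline and 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneal CNO, following temperature and expenditure particularly over the early hours. Dose littermates lacking hM3Dq too, since similar suppression in them would implicate the compound. You want reduced eating with both measures preserved. For males at 22 °C, expect that at 0.03 mg/kg, along with a more modest but clear RER decline.

Next, collect hourly intake at the confirmed dose and deliver those portions to the partners at matching times. Eating less lowers RER by itself, so your pair-fed comparison is still needed. Commit to the metabolomics if an RER difference remains after food is matched at a dose that spares temperature and expenditure.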